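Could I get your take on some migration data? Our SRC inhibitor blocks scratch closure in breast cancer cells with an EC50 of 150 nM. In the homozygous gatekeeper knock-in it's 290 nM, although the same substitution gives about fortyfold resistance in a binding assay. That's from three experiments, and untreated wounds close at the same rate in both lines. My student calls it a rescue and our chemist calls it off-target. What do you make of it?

Your chemist is probably closer, although the data don't exclude a role for SRC. A twofold shift from a fortyfold resistant allele is at best a partial rescue. Check that it appears in each experiment and that the confidence interval on the paired log EC50 difference excludes zero, because scratch assays can vary that much.

The likeliest explanation is that a second target takes over. SRC inhibition may slow the parent at 150 nM, but protecting it buys little if another kinase stops migration near 300 nM. YES and FYN are obvious candidates, since few inhibitors separate them from SRC. Next, the binding shift may not carry into cells, where ATP competition and kinase conformation affect potency. Finally, reduced proliferation or survival could be slowing closure in both lines and hiding a real rescue.

The quickest test is a western. Treat both lines for one to two hours with threefold steps from 3 nM to 10 µM, and blot for phospho-p130Cas Tyr410 or FAK Tyr576/577, plus totals. The usual SRC Tyr419 antibody also recognises other family members, so immunoprecipitate SRC first to see the mutant's own response.

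If mutant SRC stays active well above 290 nM, something else is stopping closure in the knock-in. Profile the compound at about 300 nM and knock down the leading hits in that line, starting with YES and FYN. If SRC inhibition itself shifts only twofold, the allele offers too little protection to settle the argument, and you need another substitution, checked in cells before editing.

Alongside that, repeat the scratch over 8 to 12 hours with cell counts and a death marker, fitting closure rates rather than one endpoint. A wider shift would suggest that growth effects were masking rescue. If it remains ambiguous, deplete SRC in the parent and see whether the compound still blocks the remaining migration. At that point, also compare substrate phosphorylation by equal amounts of mutant and wild-type SRC. The usual bulky gatekeepers tend to activate SRC, but if yours weakens it, cells might migrate normally by leaning on YES or FYN, shrinking the rescue.

For now, I'd report a modest shift consistent with a partial contribution from SRC.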